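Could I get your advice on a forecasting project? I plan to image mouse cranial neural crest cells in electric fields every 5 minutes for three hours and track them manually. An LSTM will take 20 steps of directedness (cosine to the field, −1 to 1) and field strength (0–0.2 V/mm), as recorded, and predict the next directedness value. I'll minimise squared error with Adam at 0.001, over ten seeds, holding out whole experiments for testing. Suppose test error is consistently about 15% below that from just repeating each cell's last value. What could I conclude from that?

An LSTM passes weighted inputs through gates that work well with values of order one or smaller. Your unstandardized inputs differ about tenfold in range, but neither is large enough to saturate the gates, and Adam can readily adjust the weights to absorb that difference. Any residual handicap would also tend to reduce your advantage over the baseline.

You could conclude that the model forecasts directedness five minutes ahead modestly but reliably better than repeating the last value. Holding out whole experiments shows that the gain carries over to new recordings under these conditions, and consistency across ten seeds makes lucky training unlikely. Report the 15% improvement with its spread across test experiments.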